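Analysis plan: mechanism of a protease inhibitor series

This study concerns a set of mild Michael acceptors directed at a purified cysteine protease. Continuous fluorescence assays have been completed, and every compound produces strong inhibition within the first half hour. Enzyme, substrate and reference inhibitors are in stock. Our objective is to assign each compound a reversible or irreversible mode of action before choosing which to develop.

The primary outcome will be the change in recoverable activity between 1 and 12 hours of preincubation. We will not derive these times from the existing curves, because activity can vanish hours before binding becomes permanent.

After confirming reagent stability, we will incubate 100 nM enzyme with 500 nM compound and dilute 100-fold into substrate at five times Km. Both durations will include reversible and irreversible references. Recovery, R, will be the final steady rate divided by that of a vehicle sample of identical age, so that spontaneous decay is not credited to the compound.

Negligible R at both times will be scored as irreversible on that timescale. A decline towards zero will be scored provisionally as slow irreversible inactivation. Substantial, stable R will be scored as reversible within the window. Compounds that recover early but lack a late measurement will remain unclassified.

The 12-hour choice rests on limited evidence, so continuing declines will prompt later sampling, guided by the slope of ln R against time. Low recoveries will be checked for upward curvature and by native mass spectrometry. Every assignment will state its preincubation time.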